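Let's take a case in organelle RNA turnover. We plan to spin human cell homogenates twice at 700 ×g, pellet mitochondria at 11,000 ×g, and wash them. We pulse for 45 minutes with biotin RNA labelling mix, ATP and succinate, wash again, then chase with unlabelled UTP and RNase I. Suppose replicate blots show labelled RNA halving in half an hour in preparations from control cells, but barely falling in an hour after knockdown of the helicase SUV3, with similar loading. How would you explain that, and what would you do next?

Isolated mitochondria supplied with ATP and succinate keep transcribing their DNA, and their membranes shield the new RNA from added RNase I. The chase therefore follows decay inside the organelle. Could we be watching nuclear transcripts instead? Two slow spins remove most nuclei, and RNA made by any remaining nuclear debris would be exposed to RNase I in both preparations. It could hardly persist for an hour only when SUV3 is depleted, so we can read the signal as mitochondrial.

We conclude that SUV3 is needed for rapid turnover of newly made mitochondrial RNA, with the half-life rising from about 30 minutes to well over an hour. This fits its role in the mitochondrial degradosome, where it uses ATP to unwind RNA for the exonuclease PNPase.

Next we would restore knockdown-resistant SUV3, comparing wild type with an ATPase-dead mutant, and expect only wild type to restore decay. We would also deplete PNPase, which should stabilise the RNA similarly, and sequence the captured biotinylated RNA to learn which transcripts persist.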